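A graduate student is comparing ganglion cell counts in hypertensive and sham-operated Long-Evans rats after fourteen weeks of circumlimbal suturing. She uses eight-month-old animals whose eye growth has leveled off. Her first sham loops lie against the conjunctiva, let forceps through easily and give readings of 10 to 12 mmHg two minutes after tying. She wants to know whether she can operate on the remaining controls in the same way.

Question 1. Do her checks establish a normotensive control?

Answer. No. Flat loops pass both checks yet often cause sustained hypertension within three to five weeks, making the difference in counts too small.

Question 2. Does the animals' age protect them?

Answer. No. The delayed rise also occurs after growth ends.

Question 3. What should she change?

Answer. She should retie very loosely, confirming visible gaps beneath the thread after the last throw. She should then measure awake pressures weekly at a set time, applying a predetermined requirement such as at least 80% below 20 mmHg.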